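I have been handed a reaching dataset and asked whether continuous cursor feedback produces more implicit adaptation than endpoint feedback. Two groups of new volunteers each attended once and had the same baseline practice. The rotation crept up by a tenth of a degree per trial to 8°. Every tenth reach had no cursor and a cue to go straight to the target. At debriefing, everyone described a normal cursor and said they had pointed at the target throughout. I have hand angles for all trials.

The detail that matters is the tiny, gradual rotation, which nobody noticed or aimed against. These volunteers had no strategy to put aside when the cue appeared.

I would be wary if an abrupt rotation had prompted deliberate aiming, especially on a second encounter, when people recall their solution quickly. They sometimes carry that aim into the cursorless trials, so the probe difference is roughly the implicit difference plus the leaked fraction times the aiming difference. That can look like implicit savings, and I would want aim reports or clamped feedback instead. Here aiming is essentially zero in both groups, so the extra term vanishes. Neither group has been through washout, and their practice with accurate feedback is equal, so that needs no additional control.

I will use the probes as they stand. I will subtract each person's baseline hand angle, average over a window chosen before looking at the curves, and compare groups with a two-sided test. The difference and its confidence interval can be reported as implicit adaptation.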